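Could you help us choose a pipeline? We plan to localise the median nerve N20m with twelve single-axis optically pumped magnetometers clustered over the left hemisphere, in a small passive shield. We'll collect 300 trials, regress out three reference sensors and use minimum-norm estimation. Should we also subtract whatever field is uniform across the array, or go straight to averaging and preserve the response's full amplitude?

Your choice turns on a cleaning step that cannot fully distinguish signal from background. Any such step shrinks the signal, but detection depends on a ratio, so it still helps whenever the background shrinks by more.

Across your small patch, the brain's field looks partly uniform, and you should expect subtraction to cost about half the sensor amplitude. However, the interference that survives regression in a passive shield can be large and far more uniform. Preserving amplitude could therefore leave you with a noisier map and a misplaced maximum.

Start with the subtraction, known as first-order homogeneous field correction, and judge it by signal-to-noise ratio (SNR). Remove bad channels, regress the references, and multiply both data and lead field by M = I − N pinv(N), where N holds the sensors' unit orientations. With twelve good channels, invert at rank nine. Then repeat without the correction on identical channels and trials. For each version, divide the absolute peak-minus-baseline difference by the baseline standard deviation. Keep the correction if SNR improves across participants and the maximum lies near the central sulcus.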